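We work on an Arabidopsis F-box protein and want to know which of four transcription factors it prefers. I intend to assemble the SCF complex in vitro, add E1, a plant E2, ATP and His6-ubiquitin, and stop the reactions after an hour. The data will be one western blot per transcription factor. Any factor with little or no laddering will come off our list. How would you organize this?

The strength of a ladder depends on the ubiquitin you supply as well as on the substrate. With SCF-Fbxw5, the kinesin MCAK is modified only weakly when given His6-ubiquitin, yet much faster when given untagged ubiquitin. That effect isn't established for plant ligases, so treat it as a risk to remove before you shorten your list.

1. Make untagged ubiquitin your standard for all four factors. This matters more than any fine tuning below.
2. As a starting point borrowed from MCAK, mix 75 µM ubiquitin, 0.2 µM substrate, 170 nM E1, 1 µM E2 and 0.15 µM neddylated ligase. That recipe uses UbcH5b at 30°C, so adjust it for your enzymes and then hold it constant.
3. Prepare a matching tube without ligase for every factor.
4. Start with ATP and withdraw samples at, say, 0, 5, 15, 45 and 60 minutes. A single late sample can let a slow reaction catch up with a fast one.
5. Probe for each transcription factor, and compare the share converted to larger, ligase-dependent forms while product is still accumulating.

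If you would like to keep using the His6 stock for comparisons, test it beside untagged ubiquitin at the same concentration, on every weak factor and on one strong one. Use the same E2, identical sampling times before each plateau and controls without ligase.

Should only some factors slow down, repeat the comparison with untagged ubiquitin. Should all of them slow, switch or validate a fresh stock. Should none slow, the stock is fine for those reactions and any weakness has another source. This tells you whether slowing is selective or general, though it won't give you the mechanism.

Accept any clear ligase-dependent ladder as evidence that a factor can be modified, but remove a factor from the list only after trying it with untagged ubiquitin.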